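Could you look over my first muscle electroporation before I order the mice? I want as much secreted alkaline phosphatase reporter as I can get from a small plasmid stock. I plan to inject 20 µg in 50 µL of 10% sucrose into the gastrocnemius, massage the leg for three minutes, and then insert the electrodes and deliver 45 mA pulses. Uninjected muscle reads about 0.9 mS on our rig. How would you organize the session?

People commonly give the DNA time to spread, but that uses up the benefit of the sucrose. It strengthens the field by lowering conductance, and even with 50 µL, about 40% of the drop is gone in a minute and all of it by five. Expect a single minute to cost around half your expression.

Skip the massage and work in this order:

1. Confirm baseline conductance with your treatment electrodes and settings.
2. Arm the stimulator before touching the syringe. Your baseline requires 45 mA/0.9 mS = 50 V, so have about 100 V available.
3. Mount the electrodes on the injection needle if possible.
4. Inject, center them in the bolus and fire at once. Log the delay and keep it the same for every mouse.
5. Divide delivered current by measured voltage to get G_pulse. The field gain is approximately G_baseline/G_pulse. If it does not exceed one, check timing, placement and leakage.

The recovery times rest on limited evidence, so check conductance and expression at zero, one and five minutes in separate muscles.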